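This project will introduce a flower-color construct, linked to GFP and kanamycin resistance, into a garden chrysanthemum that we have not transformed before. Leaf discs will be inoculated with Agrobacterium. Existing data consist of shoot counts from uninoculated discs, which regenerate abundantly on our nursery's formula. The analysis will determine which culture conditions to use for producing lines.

Media will be compared on inoculated discs under kanamycin, since nursery performance may not carry over to transformed cells. Auxin identity will be a separate factor, because related auxins cannot be assumed equivalent. Our current auxin and alternatives, including indole-3-acetic acid, will each span 0.1–0.5 mg/L at 0.1 intervals, crossed with 1.5, 2.0, 2.5 and 3.0 mg/L benzyladenine. Assignments will remain fixed from preculture through shoot formation. The endpoint will be independent fluorescent shoots per disc inoculated. These ranges have only slender support, from grapevine, so fresh infections will verify the leading formula.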